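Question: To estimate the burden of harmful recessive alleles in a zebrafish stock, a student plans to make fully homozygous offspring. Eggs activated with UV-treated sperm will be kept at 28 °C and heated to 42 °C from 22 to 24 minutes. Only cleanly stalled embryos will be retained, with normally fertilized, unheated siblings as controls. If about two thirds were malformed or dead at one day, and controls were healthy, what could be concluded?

Model answer: The procedure that creates the condition under study can also injure the subjects. Selecting those in which it succeeded doesn't exclude injury, because effectiveness and tolerance needn't go together, and tolerance may depend on precisely when it is applied.

Here homozygosity comes with heating at the onset of mitosis, a vulnerable stage. Losses of this order can follow heat-shock doubling even among embryos that stall and resume cleavage neatly. Attributing them all to alleles would overstate the stock's burden, so the result shows only that this combination of treatment and genotype is harmful.

Health after doubling depends on the stage heated, for unexplained reasons. It is best when heating begins in the two minutes or so separating pronuclear fusion from prophase, around minute 18. The student should locate that gap by staining unheated embryos fixed every two minutes from 10 to 30, then compare sibling groups shocked there and at 22 minutes. A consistent difference would implicate timing. Even at the best time, the remaining defects cannot all be assigned to genes.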